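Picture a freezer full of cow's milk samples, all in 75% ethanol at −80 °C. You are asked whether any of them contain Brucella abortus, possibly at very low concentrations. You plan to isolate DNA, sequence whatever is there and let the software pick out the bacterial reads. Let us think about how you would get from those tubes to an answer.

The ethanol is what catches a specialist's eye. It damages membranes, so you might dismiss host depletion, which relies on opening animal cells and digesting exposed DNA while sparing bacteria. You would then extract everything, and risk losing your target among the cow's reads.

Yet B. abortus in milk stored this way is detectable after HostZERO at a few tens of cells per mL. Perhaps the cells still protect their DNA, or perhaps they leak and some simply lose less than the host.

So here is what you do. Keep the material properly contained until it is inactivated. Set aside an undepleted portion if you care about the wider community or resistance genes, since some can be lost. Centrifuge the equivalent of 1 mL of milk at 16,000 × g. Resuspend in 200 µL of PBS. Work through the HostZERO protocol, giving it 3 minutes of bead beating at 50 Hz in a mill you have cooled beforehand. Then sequence, including target-free milk and kit blanks. People who do this work find that DNA from the kit can look like enriched Pseudomonadaceae.

What do you gain? In raw milk, Brucella's read share rises around ten to a thousand times. For ethanol-stored milk, we have no direct sequencing comparison with total extraction or fresh samples.

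If you want a different bacterium, test it first. Spike milk well above the qPCR limit before preserving it, and store it like your samples. Using one kit, extract triplicates with and without depletion, plus negative milk and blanks. Measure target and host copies. If their ratio improves and the target stays well above controls, confirm by sequencing at realistic levels. If not, use total DNA or another preservative. If both arms are empty, check storage, extraction and qPCR, because this test cannot tell you why target went missing.

For the scarce Brucella in our freezer, go ahead and deplete.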